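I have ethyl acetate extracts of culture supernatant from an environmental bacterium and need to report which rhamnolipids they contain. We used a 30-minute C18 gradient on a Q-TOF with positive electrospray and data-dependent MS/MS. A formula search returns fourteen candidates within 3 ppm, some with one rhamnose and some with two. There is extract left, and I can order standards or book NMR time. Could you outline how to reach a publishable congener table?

An electrospray source can remove rhamnose from a rhamnolipid and can apparently add it too. A mono-rhamnolipid may thus yield a weak di-rhamnolipid ion with a correct formula, convincing sugar losses and a place in a molecular network. Accepting every match could double your table, while treating the heavier ions as parents could delete the real products.

1. Overlay extracted ion chromatograms for every same-chain pair separated by 146.0579 Da. For sodiated C10-C10 congeners, use m/z 527.3191 and 673.3770.

2. Accept both members only if each has its own peak, with the di-rhamnolipid normally first. This decision matters most, and it requires a gradient that resolves genuine pairs.

3. Count a shared apex and shape as one compound. Where the lighter ion dominates and the heavier has no separate peak, provisionally choose the mono-rhamnolipid. Repetition across congeners and in a second separation adds confidence.

4. Establish the direction independently, since intensity is not proof. Compare retention with both kinds of standard, and see whether pure mono-rhamnolipid at a matching concentration produces the heavier ion. Alternatively, purify the peak for HSQC. One rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm, although NMR can miss traces.

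5. Use source experiments only as support. Dilution should disproportionately weaken an ion formed from two molecules. Lowering the cone voltage is ambiguous, because it may preserve real parents and artifacts alike.

6. Read the chains from the accepted compound's MS/MS. Losing 170.131 Da indicates a terminal saturated C10 unit, and the other chain follows by difference.

7. Tabulate accepted congeners, marking them putative without a standard or NMR, and list coeluting partners as probable source artifacts.

Sugar addition is inferred from limited evidence, with no established intensity cutoff or frequency across instruments, so step 4 is worth the effort. Finding no di-rhamnolipid would not mean that your organism cannot make it.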